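Pooled screens are meant to find transcription factors that make stem cells differentiate. Potent factors act within a day, but their cells then divide slowly and die more often. A harvest several days later loses the strongest hits.

Tracking small clots in rat brain poses a similar difficulty. The clots lodge in vessels but can be cleared within a day, so a schedule borrowed from mice finds nothing to count. In both cases, the evidence disappears while the experimenter waits.

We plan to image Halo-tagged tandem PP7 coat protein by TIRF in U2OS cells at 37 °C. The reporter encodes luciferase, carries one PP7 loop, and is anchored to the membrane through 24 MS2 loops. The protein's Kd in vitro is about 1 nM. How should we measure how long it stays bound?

The only guide to timing comes from another setting. If events turn over faster than it implies, they will finish between observations.

| Case | Brief event | What erases it |
|---|---|---|
| Screen | Enough responders to score | Neighbours outgrow them |
| Brain | Blocked vessel | Clearance |
| Reporter | Bound protein | Dissociation |

Unlike a clot, the protein gets replaced. Sparse frames would miss most visits and join others into falsely long ones, so we need denser sampling throughout.

Although its affinity suggests minutes, PP7 stays about 3.6 s on average in these cells, for unknown reasons. Label with about 1 nM ligand, take 100 ms exposures every 0.3 s, and fit on-times with minimal gap bridging. Read signal loss as dissociation if the RNA stays visible, laser power barely affects dwell, and a weaker loop shortens it.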